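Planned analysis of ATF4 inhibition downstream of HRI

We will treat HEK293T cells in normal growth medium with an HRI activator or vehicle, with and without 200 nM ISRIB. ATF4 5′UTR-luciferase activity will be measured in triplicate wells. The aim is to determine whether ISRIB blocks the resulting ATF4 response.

Reporter activity will serve as the endpoint. Protein confirmation would be necessary under cysteine/methionine starvation, in which ISRIB flattens the reporter response but leaves some endogenous ATF4 induced. This design activates HRI in fed HEK293T cells, where 200 nM ISRIB blocks protein and reporter alike. We will therefore express each well relative to the unstressed vehicle mean, confirm induction by the activator, and compare that induction with and without ISRIB. A return to baseline will be reported as a block on the luciferase data alone.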